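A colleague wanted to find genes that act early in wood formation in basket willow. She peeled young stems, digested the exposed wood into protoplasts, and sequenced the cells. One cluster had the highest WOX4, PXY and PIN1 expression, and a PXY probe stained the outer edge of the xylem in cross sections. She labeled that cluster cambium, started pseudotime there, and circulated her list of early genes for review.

The list could contain late ray genes. Peeling removes most cambial initials, and ray parenchyma can express all three markers. Rays also cross young xylem, so the staining cannot exclude them.

She should identify the endpoints before choosing a root. This means laser-microdissecting fibers from transverse sections, pitted vessels from tangential sections, and rays from the center of tangential sections, ideally in triplicate from the same internode. After sequencing, she should correlate every cluster with each reference across the transcriptome and count shared upregulated genes (adjusted P below 0.05, at least twofold). An identity stands where both measures agree.

If her cambium cluster matches rays, development runs toward it. She should then trace each endpoint's genes backward through the remaining clusters, seeking separate ray and fusiform origins where meristem gene sets peak. Those origins remain hypotheses without lineage tracing.

The evidence comes from poplar, and other labs report mixed results, so willow may differ. She can start checking today by looking in that cluster for photosynthesis genes, which are expected in rays.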